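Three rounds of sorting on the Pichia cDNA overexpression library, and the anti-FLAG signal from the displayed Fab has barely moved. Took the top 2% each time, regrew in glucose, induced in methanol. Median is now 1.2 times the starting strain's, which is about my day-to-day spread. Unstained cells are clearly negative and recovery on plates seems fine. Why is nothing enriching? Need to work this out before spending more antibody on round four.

Most likely your top 2% is mainly cells that are bright for nonheritable reasons, such as size, budding or induction state, and any real cDNA effects are small beside that spread. Look at where the sorted events fall on forward scatter and pulse width. If they are large, gate on singlets, exclude dead cells with a viability dye, and draw a diagonal gate of FLAG against scatter.

The next possibility is that the stain can't report higher display. Clearly negative unstained cells don't exclude limiting antibody or nonspecific binding. Stain a non-displaying strain, then run a small titration at fixed cell number. If halving the cells raises the signal, antibody is limiting. Also check which chain carries FLAG, since an anchored heavy chain can display without its partner, making a light-chain stain more informative.

Third, winners may be lost during regrowth, especially if the cDNAs are constitutively expressed and slow the cells. Keep outgrowth short, maintain selection, and carry at least ten times as many cells as you collected. PCR across the inserts of about 20 clones each from the original library and round three will reveal takeover by empty vectors or short inserts.

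Before round four, I'd induce the parent, unsorted library and any saved rounds together and stain them on one day, which needs little antibody. Compare the upper tails, because a winner at 5% of the pool would barely move the median. A growing tail means it is working, so test 24 to 48 clones. If the tails match, sort the brightest and middle fractions, regrow, reinduce and compare. No difference means your gate isn't capturing anything heritable.

If you change the stain or gate, restart from the original library or round one, covering its diversity at least tenfold. Should that also stay flat, display may be limited by anchoring capacity, or the library may lack useful genes, and I'd screen secreted Fab by deep-well ELISA instead.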